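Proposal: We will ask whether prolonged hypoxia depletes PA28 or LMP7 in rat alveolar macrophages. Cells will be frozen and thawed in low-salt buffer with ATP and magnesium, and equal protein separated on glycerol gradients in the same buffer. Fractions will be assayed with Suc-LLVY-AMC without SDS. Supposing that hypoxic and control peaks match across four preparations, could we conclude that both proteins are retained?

Review: Many readers will fear that handling strips off the regulators, but low salt, ATP and the absence of detergent are the right conditions for keeping them. The weaker link is the step from unchanged function to unchanged composition. A system with alternative components can deliver the same rate from different sets of them.

Proteasomes have a second activator in 19S, and a substitute for LMP7 in β5. Limited evidence from mouse macrophages indicates that PA28 loss can barely affect the peak, possibly because 19S-capped particles dominate it. For LMP7 loss, findings range from less cleavage to much more, with no established explanation. Rat cells may differ, but matching peaks could lead you to declare a protein retained when it has largely gone.

You could conclude only that cleavage of this peptide is preserved, since it does not reliably report either protein. Add PA28β and LMP7 blots of every hypoxic and control lysate, and rest the claim on those. Reduced PA28 with a normal peak should be reported as depletion. Given the mixed results between laboratories, also test rat cells deficient in each protein beside unmodified cells, to learn whether your gradients respond at all, and in which direction.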